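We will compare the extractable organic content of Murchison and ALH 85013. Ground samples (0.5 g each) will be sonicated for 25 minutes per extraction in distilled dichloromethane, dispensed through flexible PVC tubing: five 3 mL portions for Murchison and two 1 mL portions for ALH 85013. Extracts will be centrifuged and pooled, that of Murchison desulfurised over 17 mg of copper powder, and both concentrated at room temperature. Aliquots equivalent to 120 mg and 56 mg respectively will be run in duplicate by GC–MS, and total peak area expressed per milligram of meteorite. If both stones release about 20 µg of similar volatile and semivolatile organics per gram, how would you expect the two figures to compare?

Each stone should give you only about 10 µg of organics, so small backgrounds matter. Distilled solvent should contribute little, and 17 mg of solvent-washed copper would need an implausible 0.06% of extractable residue to match that amount.

The tubing is much more serious, because the solvent meets it after distillation. Flexible PVC typically contains tens of percent plasticiser, often phthalates, and dichloromethane swells it and extracts these readily. They survive concentration and give strong GC–MS peaks. Just 0.7 µg/mL would equal Murchison's native yield, and even brief contact could plausibly give tens of micrograms per millilitre or more.

That contamination follows solvent volume. Murchison receives 30 mL per gram and ALH 85013 only 4 mL, and normalising the aliquots to meteorite mass preserves this difference. At an illustrative 10 µg/mL, you would get about 320 versus 60 µg/g.

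I would therefore expect Murchison to look several times richer despite equal true contents, approaching 7.5-fold if leaching is uniform and dominant. The exact ratio will depend on contact time and detector overload. Dispense with glass or PTFE, match the extraction volumes and copper treatment, and run full procedural blanks. The two figures should then be similar.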